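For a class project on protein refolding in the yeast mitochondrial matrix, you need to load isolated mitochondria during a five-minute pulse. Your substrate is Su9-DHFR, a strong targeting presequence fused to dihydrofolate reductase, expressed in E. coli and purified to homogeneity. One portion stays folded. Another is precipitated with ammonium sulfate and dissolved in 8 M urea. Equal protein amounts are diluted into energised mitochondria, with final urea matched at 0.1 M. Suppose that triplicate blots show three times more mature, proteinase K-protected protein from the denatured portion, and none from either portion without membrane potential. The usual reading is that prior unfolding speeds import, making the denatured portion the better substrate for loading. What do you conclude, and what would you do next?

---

The two portions have different histories, so let's see whether anything besides unfolding could explain the extra signal.

Precipitation can enrich a precursor or remove competing proteins, but yours was already homogeneous. It can also lose material, but you added equal protein amounts. The pellet does bring some ammonium sulfate along. However, going from 8 M to 0.1 M urea is an eightyfold dilution, which should leave a few millimolar salt at most from a drained pellet. That could slightly affect the mitochondria, but it is an unlikely source of a threefold gain. Urea itself is matched.

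After dilution, the denatured protein can engage the import machinery, refold or aggregate. Refolding would shrink its advantage, and aggregation would reduce the available precursor. The folded portion has to unfold before it can cross the membranes, which gives a straightforward reason for it to load more slowly.

Could the blot be counting protein left outside? Folded DHFR is known to resist proteinase K, and aggregates can too, so protection alone would be ambiguous. Here, though, the band is mature, indicating that the presequence reached the matrix processing peptidase, and it disappears without membrane potential. External aggregates or a resistant fragment should have appeared in that control as well. Together, these observations make real import much the best explanation.

Finally, does prior denaturation spoil the refolding experiment? Both portions must thread through the translocases unfolded, so both arrive in the matrix needing to fold. Some molecules will start folding during the five minutes, but that is true of either preparation. The blot doesn't establish a threefold difference in rate constants, and you don't need it to, because your criterion is the amount delivered during the pulse.

I conclude with good confidence that the usual reading is right: prior unfolding improves import, and the denatured portion is the better loading substrate. Use it for the five-minute pulse as described, and go on to the refolding time course.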